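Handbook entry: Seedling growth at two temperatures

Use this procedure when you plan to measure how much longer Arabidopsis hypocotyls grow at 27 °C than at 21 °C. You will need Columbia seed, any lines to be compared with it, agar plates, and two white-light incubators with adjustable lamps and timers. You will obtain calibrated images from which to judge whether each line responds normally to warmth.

1. Write down intensity at plate level, day length and the day warming starts. These act together. Turning the lamps up to keep controls short is tempting, but in continuous light or long days it nearly removes the response of seedlings warmed from germination.

2. Run wild type first, at both temperatures, at your usual intensity and a dim one. This is the most important step, because lamps and accessions can differ. For Columbia warmed from germination for four days in continuous light, expect gains near 150% at 10 μmol m⁻² s⁻¹, 75% at 40 and 20% at 100.

3. Record both mean lengths, then calculate the percent gain as (warm / cool − 1) × 100. A percentage alone conceals differences in control height.

4. Leave a strongly responding setup alone. Bright light is compatible with a large response in 8-hour days, for example.

5. If the response is weak in continuous light or long days, dim to 10. This is a practical setting and has not been optimized. Confirm the benefit if you use long days, since it is established only for continuous light.

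6. If you must have bright light, retest in 8-hour days. Alternatively, use continuous light at 100, hold all plates at 21 °C for four days, and transfer half to 27 °C for four more. This gives nearly fourfold control length. Pre-growth isn't established for day/night cycles.

7. Add *cry1* when your interpretation involves it. Losing this blue-light receptor restores a large response in young seedlings in continuous light at 40 or 100. At 10, or at 100 after cool pre-growth, the mutant's percent response is smaller than wild type's, though that finding rests on one allele and its cause is unsettled.

8. Test your lines beside wild type in the setup that passed the pilot. Mutant predictions don't transfer between setups, so hold those settings throughout.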